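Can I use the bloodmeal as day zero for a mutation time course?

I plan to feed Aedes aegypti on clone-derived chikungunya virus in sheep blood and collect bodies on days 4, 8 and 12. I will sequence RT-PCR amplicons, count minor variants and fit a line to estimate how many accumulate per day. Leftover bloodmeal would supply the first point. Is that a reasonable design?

It is, once that first point has passed a check. With chikungunya in heparinized sheep blood, some bloodmeal batches give roughly three to five times as many variant calls as others made identically, and most of the extras are low-frequency G>U. Day-12 bodies lack that excess. An inflated starting count would flatten your slope or even turn it negative.

Subsample every bloodmeal and the mosquitoes sequenced with it to equal depth. Call variants with the same settings, leaving all substitution types in, and plot the frequency of each of the twelve types per sample. G>U will appear as G>T in your files. Do this even if you fragment enzymatically, because the excess occurs without acoustic shearing.

If one batch has a G>U spike, try an unaffected meal from the same stock, or the stock itself if its plot passes. Lacking either, try dropping G>U calls in the affected frequency range at every time point. That loses real mutations too, and none of these fixes has been validated, so report both slopes and trust only what they agree on.

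If G>U is similarly low everywhere, fit your line with the unfiltered bloodmeal as day zero.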